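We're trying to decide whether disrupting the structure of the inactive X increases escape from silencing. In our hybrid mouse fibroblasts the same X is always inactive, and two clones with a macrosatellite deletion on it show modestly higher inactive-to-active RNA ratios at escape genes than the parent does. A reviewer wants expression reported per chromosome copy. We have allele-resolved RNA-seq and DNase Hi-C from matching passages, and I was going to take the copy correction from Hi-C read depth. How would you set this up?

Build the correction exclusively from Hi-C pairs that connect different chromosomes. Total depth includes cis contacts, which make the inactive X (Xi) seem more plentiful relative to the active X (Xa) than it is. In a refolded clone the error can be on the order of ten to twenty percent, so dividing by it could erase a modest, real rise in escape. The parent may be less affected, which means that expressing everything relative to it won't reliably cancel the error.

Process each line separately.

1. Remove duplicates and require mapping quality of 30 or more at both ends. Retain the trans pairs, except those connecting Xi with Xa.
2. Give each end an allele from the variants it covers, never from its mate, and count ends per chromosome. Call counts from the Xi's parental strain I and those from the other strain A.
3. Examine I/A on every autosome and remove clear outliers. Do this for the unedited cells too, as they may be aneuploid.
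4. Compute the copy ratio C = [I(X)/A(X)] / [ΣI/ΣA] over the retained autosomes. The denominator handles general allelic mapping bias.
5. Compare C with individual autosomal ratios normalized the same way. If it lies within their spread, you have no evidence of imbalance. An extra Xi predicts roughly 2, an extra Xa 0.5 and Xi loss 0, with mixed cultures in between.
6. Where an imbalance is supported, divide each gene's Xi/Xa RNA ratio by C. Otherwise use 1. Then compare the clones with the parent.

For the reviewer, also show C from all pairs, cis pairs, and cis pairs separated by at least 20 kb. Elevation that vanishes in trans points to contact recovery rather than gain.

The cause of the bias is unsettled, and trans counts might themselves respond to compaction or miss low-level mosaicism. Since your expression effect is small, confirm C with genomic DNA. Add karyotyping for absolute counts and Xist RNA FISH to verify inactivation.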